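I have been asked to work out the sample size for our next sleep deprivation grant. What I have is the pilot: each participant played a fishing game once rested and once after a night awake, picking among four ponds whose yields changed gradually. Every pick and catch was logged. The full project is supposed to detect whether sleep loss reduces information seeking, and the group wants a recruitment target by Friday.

The target hangs on the effect size, since halving that roughly quadruples the sample. So what could distort the pilot estimate?

My reflex would be to control for repetition with a bonus for the last pond. But people also return to ponds from several casts ago, whatever they caught. Those ponds have low uncertainty, so the model would call this a dislike of the unknown. If tiredness loosens that habit, a real fall in exploration could look like nothing. I need a fading record of all the choices.

I'll get expected catches μ from a Kalman filter. Each pond also gets a trace, zeroed every session, and after each cast all four update by H_i ← H_i + α(1[i chosen] − H_i). I'll estimate α between 0 and 1, where 1 recovers my reflex model.

For the exploration bonus U, I'll count the different ponds visited since this one was last fished, with 3 for untouched ponds. Using values from before the cast, P(i) ∝ exp[β(μ_i + φU_i + ρH_i)].

What should sleep loss be allowed to move? Inverse temperature β and exploration φ, certainly, but also habit strength ρ and logit α. If I fix either of those, its change could leak into φ. All four get hierarchical shifts.

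Before trusting this, I'll regress picks on several lags of picks and catches, looking for choice effects past lag one. The count is only a provisional favourite over Kalman uncertainty, so I'll cross-validate both bonuses with both repetition terms, separately for rested and tired sessions. If α is near 1 in both, I can simplify. I'll also test recovery, making sure simulated changes in ρ or α alone leave the recovered φ shift near zero.

Then I can simulate and refit experiments of various sizes, drawing parameters from the pilot posterior. There is too little evidence to assume the trace will enlarge our effect. Friday's memo will show the target under each model, keeping each bonus's φ in its own units.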